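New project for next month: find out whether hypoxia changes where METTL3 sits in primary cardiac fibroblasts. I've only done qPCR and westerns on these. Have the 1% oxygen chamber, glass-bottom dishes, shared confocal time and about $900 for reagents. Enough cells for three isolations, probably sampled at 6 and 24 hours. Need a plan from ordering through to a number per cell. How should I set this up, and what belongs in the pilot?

I'd use immunofluorescence and measure a nuclear to cytoplasmic ratio per cell, with matched normoxic dishes at both times.

Order Proteintech 15073-1-AP for METTL3, checking that it covers your species. Avoid Abcam ab195352 here, since it passes knockdown validation but barely stains the cytoplasmic pool and could hide a shift. Allow roughly $450 for the antibody, $150 for a far-red secondary and $250 for METTL3 and control siRNAs. That is tight, so borrow transfection reagent, DAPI, phalloidin and a HIF-1α antibody if you can.

Use passage 1 to 3 cells at 50 to 70% confluence, keeping time on glass constant because stiff surfaces activate fibroblasts. Pre-equilibrate medium in the chamber overnight, and give controls a matching medium change. Fix inside the chamber or within a minute or two of opening, using 4% formaldehyde for 15 minutes. Permeabilize in 0.1% Triton for 10 minutes, block in 3% BSA, and apply primary overnight at 4°C. Follow with secondary at 1:500, DAPI and phalloidin for an hour.

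Pilot on spare cells from the first isolation. Try primary at 1:100, 1:250, 1:500 and 1:1000, alongside a secondary-only dish and a 72-hour knockdown, which tells you whether faint cytoplasmic signal is real. To check that you can see a cytoplasmic gain, try 5 mM aspirin plus 3 mM nicotinamide for 24 hours. This may not shift METTL3 in fibroblasts, so fractionate and blot parallel dishes. Add one six-hour hypoxia pair, confirming the response by HIF-1α staining or VEGFA qPCR. Proceed once knockdown removes most of the signal, staining and fractionation agree in direction, and the hypoxia marker rises. If your chamber is a sealed box, run the time points separately so that opening it doesn't reoxygenate the later dishes.

Image about 100 cells per condition per isolation across duplicate dishes at 40x, with fixed, unsaturated settings and fields chosen in DAPI. In CellProfiler, segment nuclei and draw a 2 µm cytoplasmic ring, slightly separated from the nucleus and confined to the phalloidin outline. Subtract background and divide nuclear mean by ring mean. Keep both intensities too, since a change in abundance can also shift the ratio.

Compare paired medians by isolation, so your n is three. If a consistent shift appears, confirm it by fractionation and western.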